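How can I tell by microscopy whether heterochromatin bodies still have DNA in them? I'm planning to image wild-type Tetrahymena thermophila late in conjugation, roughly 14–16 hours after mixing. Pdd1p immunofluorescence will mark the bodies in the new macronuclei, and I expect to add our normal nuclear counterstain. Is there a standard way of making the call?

Most people would look at DAPI and treat a dark spot as lost DNA, but that gives the wrong answer for these bodies. At your stage they contain DNA despite weak DAPI staining, and they are very bright with an anti-DNA antibody. Use this procedure instead.

1. Collect cells near 14 hours. By 15 hours, most exconjugants no longer stain for Pdd1p.
2. Co-stain for Pdd1p and with the anti-DNA antibody, and read the DNA signal within each distinct Pdd1p spot. This is the step that answers your question.
3. Confirm that the signal goes away after DNase digestion and, separately, when you omit the anti-DNA antibody. Track down anything left over.
4. For independent support, do FISH with a Cy3 probe against the eliminated element Tlr1, followed by Pdd1p staining. Tlr1 lies inside the bodies at 14 hours.

A bright antibody signal doesn't prove that DNA is more concentrated there. Base your call on the controlled antibody stain, and express intensity relative to the surrounding macronucleus.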